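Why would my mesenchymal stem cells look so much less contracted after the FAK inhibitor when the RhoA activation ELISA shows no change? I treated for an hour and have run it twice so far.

Both results can be right, because contraction can fall without any change in total active RhoA. I'd consider these explanations, likeliest first:

- The effect is downstream of RhoA or parallel to it. FAK inhibition can alter adhesion signaling and force transmission, so stain for paxillin, F-actin and phospho-myosin light chain (Ser19).
- The ELISA missed a brief or local change. Try 5, 15, 30 and 60 minutes, and use a live Rho reporter if you suspect a local effect.
- The assay isn't resolving the difference, and two runs can't exclude a modest drop. Lyse cold, snap-freeze within minutes, match protein concentrations, and include C3 transferase to check that the baseline can read lower.
- The inhibitor is hitting other kinases, especially around 10 µM. Use the lowest dose that suppresses FAK pY397, then confirm with an unrelated inhibitor or knockdown.

Start with the phospho-myosin stain, using vehicle and 10 µM Y-27632 for 30 minutes as references, and blot pY397 in parallel. If phospho-myosin falls, check phospho-MYPT1 (Thr853), where a drop points to reduced ROCK activity. If it holds steady, suspect adhesion or spreading instead.

Cells that spread more can look relaxed while pulling just as hard, so if the staining is ambiguous, measure force with traction microscopy or a collagen gel contraction assay.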